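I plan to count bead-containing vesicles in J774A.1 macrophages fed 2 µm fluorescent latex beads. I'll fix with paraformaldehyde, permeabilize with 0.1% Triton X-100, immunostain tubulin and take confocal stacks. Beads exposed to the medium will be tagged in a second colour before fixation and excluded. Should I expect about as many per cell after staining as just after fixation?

Best answer: Most people would worry about mistaking stuck beads for swallowed ones, but your second colour handles that.

More interesting is that you count membrane-bound objects after an extraction, which can carry off anything exposed and weakly anchored. That happens to similarly sized vesicles on the outside of fixed macrophages. They can detach at 0.01% SDS plus 0.004% Triton, so they call for just 0.0015% plus 0.0006%, and even then staining may lose half.

That loss requires an object that can float away once its attachment fails. Yours are phagosomes, each marked by a solid bead enclosed in crosslinked cytoplasm. Triton can extract the surrounding lipid, but the bead neither dissolves nor fits through the protein mesh. Expect essentially the same count, and go ahead with 0.1% Triton and your normal washes.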